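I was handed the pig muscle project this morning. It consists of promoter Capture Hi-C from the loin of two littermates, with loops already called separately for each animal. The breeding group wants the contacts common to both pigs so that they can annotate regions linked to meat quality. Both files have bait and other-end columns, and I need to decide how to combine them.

A quick join would label shared loops irreproducible, because sparse sampling moves peaks between fragments even in good libraries. Exact overlap also reflects the caller, from under 10% (ChiCMaxima) to around 50% (GOTHiC), and higher isn't necessarily better.

I'll plot each call's distance to its nearest same-bait counterpart in the other pig, choose a tolerance, probably 20 kb, and keep matches within it. That lifts agreement but won't isolate individual enhancers. Since labs' results are mixed, I'll overlay normalized, smoothed profiles to confirm that our offset calls share peaks.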